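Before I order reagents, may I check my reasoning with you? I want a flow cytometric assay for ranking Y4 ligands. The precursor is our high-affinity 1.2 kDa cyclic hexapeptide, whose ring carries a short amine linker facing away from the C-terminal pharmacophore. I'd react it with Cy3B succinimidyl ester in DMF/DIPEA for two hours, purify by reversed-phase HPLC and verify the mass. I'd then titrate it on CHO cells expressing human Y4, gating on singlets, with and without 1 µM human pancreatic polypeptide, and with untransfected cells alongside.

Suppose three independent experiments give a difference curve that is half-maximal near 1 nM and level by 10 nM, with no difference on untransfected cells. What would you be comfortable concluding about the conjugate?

The subtraction assumes that tubes with and without pancreatic polypeptide differ only in the availability of Y4. Autofluorescence and nonspecific dye binding should match, since the cells and probe concentrations are the same, and 1 µM of this high-affinity competitor is ample against 10 nM probe. A displaceable site other than Y4 would escape the subtraction, but it should also appear on untransfected cells, where there is no difference.

Receptor-mediated uptake would not cancel either. If the conjugate is an agonist, live cells may internalise it only in the unblocked tubes. This could matter during long incubations at 37 °C, but should be smaller at room temperature or below. The signal would still be Y4-dependent, so uptake qualifies the exact constant without undermining specific recognition.

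Finally, added probe may exceed free probe. As a rough example, 100,000 cells per millilitre with 100,000 receptors each supply about 0.02 nM sites, far too little to distort a 1 nM midpoint. Substantial depletion would in any case mean that the true affinity was higher.

The result would support concluding that the conjugate binds human Y4 specifically and saturably, with an apparent Kd of about 1 nM under these conditions, and that the linker position tolerates Cy3B. It would not establish agonism or an affinity identical to the precursor's. Ordering the reagents is reasonable. For ranking ligands, about 1 nM probe is a sensible choice, with a time course to set the equilibration period and a Cheng–Prusoff correction to obtain Ki values.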